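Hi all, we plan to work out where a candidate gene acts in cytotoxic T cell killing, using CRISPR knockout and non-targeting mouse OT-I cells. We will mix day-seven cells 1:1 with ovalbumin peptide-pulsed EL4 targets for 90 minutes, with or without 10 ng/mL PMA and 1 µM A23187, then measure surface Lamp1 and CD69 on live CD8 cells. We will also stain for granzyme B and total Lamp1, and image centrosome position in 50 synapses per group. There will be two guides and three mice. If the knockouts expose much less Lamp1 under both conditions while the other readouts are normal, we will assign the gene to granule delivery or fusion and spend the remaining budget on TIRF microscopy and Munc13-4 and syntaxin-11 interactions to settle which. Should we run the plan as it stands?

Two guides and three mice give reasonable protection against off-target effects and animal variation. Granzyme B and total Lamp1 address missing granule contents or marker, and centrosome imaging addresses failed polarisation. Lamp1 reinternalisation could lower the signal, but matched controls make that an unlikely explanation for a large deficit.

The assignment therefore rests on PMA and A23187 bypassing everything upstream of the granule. It helps to spell out what the drugs replace. They supply a diacylglycerol mimic and calcium, but a target also supplies a surface to grip. Because targets are present in both conditions, the design cannot show how much secretion the drugs produce alone. Whether that omission matters cannot be inferred from the plan.

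Experimental data from mouse cytotoxic T cells, though sparse, indicate that it can. The drugs alone may induce abundant CD69 with little degranulation, and the additional secretion against targets requires integrins such as LFA-1. A defect in adhesion or integrin pulling can therefore resist rescue while CD69 and centrosome position look normal. Findings are mixed across laboratories, so this dependence needs confirming locally.

The plan should be amended before any assignment. Lamp1 should be measured at 90 minutes with no stimulus, drugs alone, targets alone and both, including 10 µg/mL LFA-1-blocking antibody or its isotype control to test the dependence. Conjugate frequency should be measured by flow in parallel. Selective loss of the increment from targets points towards contact, whereas a reduced response to drugs alone points towards secretion, provided control cells respond clearly. The remaining budget should go to granule machinery only once contact has proved intact.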